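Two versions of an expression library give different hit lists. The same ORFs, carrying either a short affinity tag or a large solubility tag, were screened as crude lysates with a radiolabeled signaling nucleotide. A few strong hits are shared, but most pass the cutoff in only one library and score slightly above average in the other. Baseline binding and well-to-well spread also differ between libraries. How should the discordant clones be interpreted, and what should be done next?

Treat the discordant clones as unresolved candidates. Scoring slightly above average in the other library suggests that many are real but weak or poorly expressed binders that cross one cutoff and miss the other. The fraction of probe bound depends on soluble protein concentration relative to Kd, so a modest expression difference can change the call, and a noisier library sets a higher bar. Some will simply be noise. True tag interference is most plausible when a clone is strong in one library and flat in the other despite good soluble expression.

Reanalyze before doing more bench work. Convert each well to a robust z-score using its own plate's median and median absolute deviation, check for edge and batch effects, and plot the libraries against each other. If one library's unique hits are shifted upward as a group in the other, relative to nonhits, there is shared signal. Rank by combined score, keeping strong single-library hits too, and use known receptors to judge how far down to go.

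If the probe is (p)ppGpp, consider a full pass with 100 µM unlabeled GTP before spending lysate on repeats. GTP-binding proteins can raise the baseline and spread, so suppressing them may reveal selective binders that retesting only hits would miss. The gain is uncertain, so first check that GTP lowers empty-vector binding while sparing a known selective receptor. Keep hits from either condition, since GTP also displaces real targets that bind both nucleotides.

Next, regrow the top few dozen from single colonies in both formats, verify the inserts, and assay three independent lysates alongside the matching tag-only controls. Run the soluble fractions on a gel. A hit that fails to repeat was probably noise or contamination, while binding that tracks soluble protein points to expression. If both versions are abundant but only one reproducibly binds, move or cleave the tag. A large tag can block a site or keep misfolded protein soluble.

For those that repeat, compare competition by about 100 µM unlabeled ligand with a related nucleotide, such as GTP or ATP. Check probe integrity by TLC, because a clone that converts the probe can give a misleading signal.

Finally, purify the survivors, starting with the shared strong hits, and measure Kd by titration. This excludes clones that merely induce a host binder. If a protein won't purify, try its isolated domain or a homolog.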